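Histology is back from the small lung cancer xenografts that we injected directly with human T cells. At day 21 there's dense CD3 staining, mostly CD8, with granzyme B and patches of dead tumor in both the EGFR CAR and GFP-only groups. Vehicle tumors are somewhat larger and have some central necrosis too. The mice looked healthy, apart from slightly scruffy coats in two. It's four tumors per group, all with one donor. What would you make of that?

My leading interpretation is that this donor's T cells are reacting to the tumor independently of the CAR, most likely through alloreactivity. GFP-only cells retain their native receptors and can recognize mismatched HLA, and injecting activated cells directly into a small tumor gives them every opportunity. The CAR may also be working, but these sections don't show an added benefit.

I'd be cautious about attributing the dead patches to killing, since the vehicle tumors are necrotic too, and granzyme B shows only that the cells are equipped to kill. The size difference is suggestive at best with four per group. The scruffy coats could be early graft-versus-host disease if those two received T cells, so check their weights and any saved liver, lung or skin. Heavy infiltrates there would suggest that systemic expansion is contributing.

Before using more mice, have someone score viable tumor area and CD8 density blind, and stain for cleaved caspase-3 with cytokeratin, plus EGFR. Dying tumor cells beside T cells in the viable rim support immune killing, whereas central necrosis alone suggests ischemia. Selective loss of EGFR-positive cells in the CAR group would hint at specific activity.

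The quickest functional test is a 24 to 72 hour coculture of both products with parental and EGFR-knockout tumor cells, at effector ratios from about 3:1 down to 1:10, with and without HLA class I blockade using W6/32. If blockade reduces GFP-only killing, that supports alloreactivity. If it doesn't, suspect nonspecific killing by highly activated cells, and rest them in low cytokine before use.

For the repeat, I'd use two or three donors, six to eight mice per group and a three- to tenfold lower dose, where a CAR advantage has room to show. Make growth the main readout and take extra tumors around day 5 to 7 for histology. If the background persists, knock out TRAC in both products.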